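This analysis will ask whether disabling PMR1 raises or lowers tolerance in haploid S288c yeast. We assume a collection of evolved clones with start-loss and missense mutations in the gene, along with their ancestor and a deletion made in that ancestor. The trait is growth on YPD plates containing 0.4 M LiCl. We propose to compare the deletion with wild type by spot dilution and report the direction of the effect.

The salt in these plates is lithium chloride, on which the PMR1 deletion and the evolved alleles both confer resistance. The deletion misleads on high-NaCl plates, where it sensitises this background although the evolved start-loss and missense alleles protect it. Our trait involves no inference about sodium, so the deletion gives the right direction and no point mutations need to be rebuilt.

We will grow independent cultures of the deletion and its wild-type control, matched for any marker, and adjust them to equal cell density. Tenfold dilutions will be spotted on YPD and on YPD with 0.4 M LiCl, with the evolved clones on the same plates for reference. Plates of each medium will be photographed at a fixed time.

For each strain, we will record the greatest dilution showing growth on lithium and interpret it against growth on plain YPD, so that a general growth defect is not mistaken for sensitivity. The conclusion will be stated for lithium tolerance, and the deletion comparison will proceed as proposed.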